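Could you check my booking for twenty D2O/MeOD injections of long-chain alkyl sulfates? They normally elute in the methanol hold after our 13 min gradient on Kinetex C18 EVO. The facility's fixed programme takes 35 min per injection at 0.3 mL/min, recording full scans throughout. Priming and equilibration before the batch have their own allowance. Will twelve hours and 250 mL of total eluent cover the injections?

Changeover often eats into such budgets, but you have allowed for it separately. Planning from another solvent's run can also mislead when peaks elute at constant composition, where differences probably masked by a gradient can emerge. Indeed, your surfactants may come out up to about 10 min earlier in D2O/MeOD, as sharper peaks near the gradient's end, which is why timed windows for them must open before the gradient finishes.

That cannot change your totals. The pump runs the same programme wherever the peaks fall, and the detector records all of it. Twenty injections take 700 min, or 11 hours 40 min, and consume 210 mL. Both fit within your allowance, so book the twelve hours and prepare the 250 mL as planned.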